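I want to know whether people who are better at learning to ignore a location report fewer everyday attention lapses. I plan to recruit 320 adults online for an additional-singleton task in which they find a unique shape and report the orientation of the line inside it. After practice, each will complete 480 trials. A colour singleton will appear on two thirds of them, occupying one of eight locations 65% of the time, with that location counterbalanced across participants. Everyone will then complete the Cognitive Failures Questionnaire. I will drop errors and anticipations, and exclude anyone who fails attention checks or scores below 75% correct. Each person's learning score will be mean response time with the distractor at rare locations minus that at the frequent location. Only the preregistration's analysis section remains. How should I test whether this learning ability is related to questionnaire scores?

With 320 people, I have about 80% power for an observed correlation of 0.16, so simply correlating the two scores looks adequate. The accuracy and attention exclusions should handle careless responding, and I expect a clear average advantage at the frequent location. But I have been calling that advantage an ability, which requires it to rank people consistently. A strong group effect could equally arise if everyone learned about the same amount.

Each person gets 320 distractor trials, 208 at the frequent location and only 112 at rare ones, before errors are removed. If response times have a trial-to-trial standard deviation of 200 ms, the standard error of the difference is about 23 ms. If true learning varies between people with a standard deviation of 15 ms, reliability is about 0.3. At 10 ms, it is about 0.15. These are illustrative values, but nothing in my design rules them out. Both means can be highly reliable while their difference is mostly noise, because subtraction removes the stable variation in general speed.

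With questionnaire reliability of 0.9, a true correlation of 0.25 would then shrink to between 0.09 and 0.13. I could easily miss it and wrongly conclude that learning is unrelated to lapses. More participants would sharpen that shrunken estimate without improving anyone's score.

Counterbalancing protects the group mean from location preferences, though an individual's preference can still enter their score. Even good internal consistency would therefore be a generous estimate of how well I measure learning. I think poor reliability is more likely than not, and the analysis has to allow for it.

What else could make someone's score consistently large? It measures how much distraction is saved at the frequent location, and a person who loses 150 ms to the singleton has more to save than one who loses 30 ms. Distractible people may also report more lapses, so I could find a correlation even if everyone learned equally well. My 160 trials without a distractor let me test this, because rare-location minus distractor-absent response time measures capture.

I will preregister a hierarchical model of all three conditions together with questionnaire score, allowing participant effects to correlate. That handles trial noise, including the noise that suppression and capture share through the rare-location mean. I will report the correlation between suppression and lapses both raw and adjusted for capture, with intervals, and attribute it to learning only if it survives adjustment. Otherwise, I cannot distinguish learning from distractibility. I will also report split-half reliability with and without bivariate outliers, since a few extreme people can inflate it, and treat a null as inconclusive if it is poor.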